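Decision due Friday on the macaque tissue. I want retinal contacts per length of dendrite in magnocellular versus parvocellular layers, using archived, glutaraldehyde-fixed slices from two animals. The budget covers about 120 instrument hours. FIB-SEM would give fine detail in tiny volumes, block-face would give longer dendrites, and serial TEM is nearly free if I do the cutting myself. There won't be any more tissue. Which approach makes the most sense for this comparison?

I'd choose block-face SEM, provided a pilot block stains well. Contacts per length requires tens of micrometres of dendrite, ideally traced from a soma, and retinal terminals are large enough to recognise without FIB-SEM resolution.

I'd spend the time this way:

- Use about 10 hours to test contrast, charging and cutting. Stain a small piece from each animal with reduced osmium, thiocarbohydrazide, osmium, uranyl acetate and lead aspartate. Confirm that synapses and the pale mitochondria of retinal terminals remain recognisable after storage.
- Allow about 95 hours for four volumes, one magnocellular and one parvocellular per animal. At 10 nm pixels, 50 nm cuts and 1 µs dwell, an 80 by 80 by 50 µm volume takes 18 hours plus cutting overhead. Ask the facility to confirm that dwell time is realistic before Friday.
- Hold the remaining 15 hours for failed runs.

Match eccentricity and position each volume to include several relay cell somata. Retinal inputs concentrate proximally, so compare dendrites at matched distances from the soma. Count both boutons and synapses, include appendages, and record diameter, since thicker magnocellular dendrites offer more surface per length. Interneuron dendritic terminals can also have pale mitochondria and could inflate the retinal count unevenly between layers. This may not hold in your macaque tissue, so check candidates in both layers and exclude any that receive a synapse or arise from a dendrite. With two animals, show the comparison within each and keep general claims modest.

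Serial TEM is better if the pilot shows poor contrast or charging, or if you already cut long series reliably and have months available. Sections can be poststained and reimaged over wider fields, but losing several in a row can break your traces. FIB-SEM is worthwhile only if active zone detail becomes the question.

Block-face imaging destroys what it cuts, but each sample need only be about a millimetre across. Photograph the slices before dissecting so that layer identity survives osmication, and leave adjacent tissue unprocessed for the TEM fallback. If the pilot can't happen by Friday, make the booking conditional on it.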